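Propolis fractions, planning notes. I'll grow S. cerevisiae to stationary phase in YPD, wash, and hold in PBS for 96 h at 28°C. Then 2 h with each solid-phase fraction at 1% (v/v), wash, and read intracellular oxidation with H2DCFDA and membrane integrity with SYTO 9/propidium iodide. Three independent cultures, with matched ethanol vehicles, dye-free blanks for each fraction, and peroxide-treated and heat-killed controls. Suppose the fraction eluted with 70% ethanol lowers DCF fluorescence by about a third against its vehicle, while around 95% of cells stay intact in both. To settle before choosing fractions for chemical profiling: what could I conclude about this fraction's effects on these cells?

I picture these cells entering PBS already adapted to starvation, with stored trehalose and glycogen. Four days without nutrients should leave them quiescent, and could that instead mean a dying population that cannot process the dye? With 95% intact in both arms, and provided peroxide raises the signal, that looks unlikely. Losing a third of the fluorescence through leakage would need far more damage than I see.

Next they meet 0.7% ethanol for two hours. That is too little to injure them, but it is food and could raise respiration. The matched vehicle gets the same meal and washes, so that does not explain the difference.

Could retained phenolics dim the readout? The blanks cover their own fluorescence, though not quenching or altered probe loading. After hundredfold dilution and washing, enough residue to absorb a third of the light seems unlikely, and altered loading is a possibility with nothing here pointing to it.

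I would conclude that this fraction lowers intracellular oxidation, as reported by DCF, by about a third in starved stationary-phase yeast, without detectable loss of membrane integrity. That justifies chemical profiling. It doesn't distinguish direct scavenging from changed metabolism, or establish longer survival.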